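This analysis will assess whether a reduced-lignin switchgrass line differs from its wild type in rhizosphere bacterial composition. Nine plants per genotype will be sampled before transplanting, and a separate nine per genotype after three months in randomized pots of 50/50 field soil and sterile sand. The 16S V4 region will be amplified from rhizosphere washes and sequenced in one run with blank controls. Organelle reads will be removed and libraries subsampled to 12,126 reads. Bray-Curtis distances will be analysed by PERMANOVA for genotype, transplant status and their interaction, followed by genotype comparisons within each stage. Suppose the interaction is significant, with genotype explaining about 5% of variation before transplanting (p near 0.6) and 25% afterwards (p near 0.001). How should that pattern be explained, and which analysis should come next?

The two percentages need a baseline. With 18 plants and one degree of freedom for genotype, chance alone explains about 1/17, or 6%, of the variation. The initial 5% is therefore what no effect would look like, whereas 25% corresponds to a pseudo-F near 5.3. The significant interaction directly supports a difference between stages.

One concern is that PERMANOVA can respond to unequal dispersion as well as to a shift in composition. With balanced groups it is fairly robust to this, and unequal spread alone is unlikely to yield 25% at p near 0.001. An ordination and a dispersion test will show whether it contributes. Technical explanations are also weak, because pots are randomized, sequencing is done in one run with blanks, and 12,126 reads adequately capture the abundant taxa that drive Bray-Curtis distances.

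A second concern is attribution. Transplanting coincides with three months of growth and a new substrate, so the design cannot separate soil exposure from plant age. Likewise, a single line cannot distinguish lignin itself from other properties of that line. Both limit the mechanism that can be claimed, while leaving the genotype comparison intact.

The best reading is that the genotypes had no detectable difference initially and assembled different rhizosphere communities while growing in the soil mixture. Plausibly, differences in exudates, cell wall residues or root growth selected different members of the diverse field inoculum. After the dispersion check, the next analysis should be differential abundance testing between genotypes in the post-transplant samples, to identify the taxa responsible. A composition-aware method such as ANCOM-BC2 or ALDEx2 is suitable, applied to organelle-free, unrarefied counts at variant and genus or family level, with prevalence filtering and false discovery rate control. The results should be reported as changes in relative abundance.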